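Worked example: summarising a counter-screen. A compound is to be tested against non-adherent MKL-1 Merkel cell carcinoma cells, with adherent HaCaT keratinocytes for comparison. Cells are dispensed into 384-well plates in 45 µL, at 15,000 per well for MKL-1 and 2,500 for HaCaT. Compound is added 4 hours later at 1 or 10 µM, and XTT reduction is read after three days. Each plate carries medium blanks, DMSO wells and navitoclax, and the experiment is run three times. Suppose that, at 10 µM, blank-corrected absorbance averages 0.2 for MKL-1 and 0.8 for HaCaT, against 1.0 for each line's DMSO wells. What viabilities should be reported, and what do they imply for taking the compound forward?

XTT colour reflects the total reducing activity in a well, which depends on cell number and metabolism. Normalising each line to its own DMSO wells removes baseline differences in activity per cell. Because the reagent is added directly, non-adherent cells need not be lost through washing, and simple chemical interference by the compound should affect both lines similarly.

The sixfold difference in seeding could alter drug sensitivity. However, more cells usually mean less compound per cell, which would make MKL-1 look more resistant. Crowding would instead have to sensitise them strongly to explain this gap. That is unlikely for small, slow-growing cells that normally live in aggregates, at roughly 330,000 per mL.

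A compound with no selectivity might also appear selective if HaCaT controls reached confluence, allowing inhibited wells to catch up. That could conceal some growth inhibition, but hardly killing comparable to that suggested for MKL-1. With MKL-1 doubling roughly every two to four days, arrest alone would leave about 35 to 60% of control signal. A fall to 20% suggests cell loss or marked metabolic suppression.

The viabilities to report are 20% for MKL-1 and 80% for HaCaT, measured by XTT relative to DMSO after three days at 10 µM. They indicate preferential activity against MKL-1 and support taking the compound forward to full dose-response curves, a direct cell-death assay and further Merkel cell lines. The fourfold difference applies to this dose and is not a ratio of potencies.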